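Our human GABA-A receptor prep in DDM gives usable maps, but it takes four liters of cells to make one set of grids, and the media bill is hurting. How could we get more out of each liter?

Your cheapest gain is probably in how much protein survives purification and how much each grid needs. DDM alone is hard on GABA-A pentamers, and detergent samples often need several mg/mL to populate the holes. Before changing anything, follow one prep by FSEC or radioligand binding, comparing equivalent amounts of extract, flow-through, eluate and final concentrate, and blot the insoluble pellet. A weak start with little in the pellet means poor expression, while a sharp drop identifies the step to fix.

For recovery, compare your current extraction with 1% LMNG plus 0.1% CHS on small matched pellets, keeping a ligand compatible with your target state present throughout. If receptor remains in the flow-through, batch bind for longer or use a tighter capture system, such as 1D4 or GFP nanobody resin. If it disappears in the concentrator, elute in less volume and use a small analytical SEC column to limit dilution.

For expression, assuming BacMam in suspension HEK cells, infect at 2 to 3 million cells per mL with fresh, titered virus. Add 5 to 10 mM sodium butyrate after 8 to 16 hours and drop to 30 °C. Use 25 mL cultures to compare virus doses, subunit ratios and harvests at 48 and 72 hours, scoring assembled pentamer. For a heteromer, tag the limiting subunit, often gamma, and check that better yield hasn't changed the composition. If expression stays low, an inducible stable line is worth the couple of months for a long project. Shortening the M3 to M4 loops can also help, provided you aren't studying them.

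On the grids, graphene oxide or 2 nm continuous carbon can cut the concentration needed by around tenfold, at the cost of some background and possible orientation bias. On-bead nanodisc reconstitution is another good route, and these receptors have been frozen that way at around 0.1 mg/mL, usually with a megabody to improve orientations.

I'd start by diluting a little of your next prep onto carbon-coated grids, since that alone might get you down to one liter.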